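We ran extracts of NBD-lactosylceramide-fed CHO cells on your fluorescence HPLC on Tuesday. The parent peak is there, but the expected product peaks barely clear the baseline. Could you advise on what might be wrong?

Most likely, little of the probe was converted, or the products were lost to the medium or during extraction. Check the parent peak in Tuesday's traces first. If it is also weak, redissolve the extract in a smaller volume, raise the gain, and confirm detection near 465 nm excitation and 535 nm emission.

If the parent is strong, much of it may have stayed at the cell surface. Try 5 µM as a 1:1 complex with fatty-acid-free BSA for an hour at 37 °C, then chase for 0, 2, 6 and 24 hours. Before harvesting, strip surface probe with three 10-minute washes in cold 2% fatty-acid-free BSA. Extract and run those washes and the chase medium too, since products such as NBD-ceramide and NBD-fatty acid escape into both, and cells alone can miss much of the turnover.

If you used a Folch or Bligh-Dyer extraction and expect NBD-GM3, suspect that step first, because gangliosides partition into the aqueous upper phase. Recover that phase on a C18 cartridge, or extract with 1:1 chloroform/methanol without splitting phases.

The quickest check is to inject product standards directly and again after spiking them into unlabeled cells and extracting. Weak direct peaks implicate the HPLC method, poor recovery implicates extraction, and good results with both leave export or low conversion. Should the time course stay flat in both cells and medium, feed NBD-C6-ceramide as a positive control, since CHO cells readily convert it to sphingomyelin and glucosylceramide.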